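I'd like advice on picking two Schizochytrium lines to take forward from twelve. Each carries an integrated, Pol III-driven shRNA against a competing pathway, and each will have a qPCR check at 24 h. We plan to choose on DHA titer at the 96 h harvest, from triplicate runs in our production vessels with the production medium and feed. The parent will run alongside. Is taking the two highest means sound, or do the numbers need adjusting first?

Rank the lines directly on their measured harvest titers, with no adjustment. Trouble arises when an early knockdown reading is used to represent repression later on, because shRNA silencing can fade as a Schizochytrium culture ages. You are choosing on the final product under production conditions, so whatever happens to silencing along the way is already included in the result.

1. Start each replicate from its own seed culture, keeping seed age and inoculum density consistent. Repeated injections of one extract do not count as replicate runs.

2. Spread the lines across vessels and run dates, and include the parent in each batch. This keeps a good vessel or a good week from being credited to a strain.

3. Harvest every culture at 96 h. Mix the broth well before sampling, and record its volume and dry cell weight.

4. Measure DHA by the same validated procedure throughout, such as gas chromatography of fatty acid methyl esters with an internal standard. Express the result as grams per liter of broth.

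5. Calculate each line's mean and its difference from the parent, with a confidence interval. If the runs span several batches, include batch in the comparison. Look at the individual values so that one unusual run does not decide the outcome.

6. If the second and third lines are too close to separate, repeat those two or accept either as a reasonable choice.

Keep the qPCR result in each line's record as knockdown at 24 h. It shows whether the hairpin was active then, and it should carry no weight in the ranking. A line with modest early knockdown and a reproducibly high titer is still a good producer.

This choice calls for no additional RNA sampling or strain engineering. Take forward the two lines with the highest reproducible titers.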